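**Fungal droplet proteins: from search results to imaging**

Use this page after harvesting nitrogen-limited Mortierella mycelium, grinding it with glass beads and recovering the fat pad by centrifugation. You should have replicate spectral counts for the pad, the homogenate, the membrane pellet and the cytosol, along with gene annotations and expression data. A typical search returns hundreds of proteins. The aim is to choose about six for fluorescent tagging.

1. Accept a pad with intact, stainable droplets and plenty of a known coat protein. That protein may be unenriched even in usable material, possibly through dilution and carryover, so never make its ratio a quality test or threshold.
2. Require two peptides and presence in every pad replicate to exclude weak identifications.
3. Compute counts per residue, express them as fractions of the sample's summed counts per residue, and average. This corrects for long proteins yielding more spectra.
4. Qualify the most abundant 10% outright, because demanding enrichment can lose coat proteins. Other routes are exclusive detection, enrichment above tenfold over any control, induction above fivefold, or lipid-related homology.
5. Exclude clear contaminants and select from the highest abundance downward, since scarce, enriched hits often disappoint. Between near equals, favor enrichment over all controls, but save about two places for abundant, unenriched proteins.
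6. Hold that order despite induction or anchor predictions, because real residents can lack both.
7. Counterstain fusions for neutral lipid, expecting a minority to match. This ranking comes from limited algal evidence and needs checking in fungi.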